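Read quickly, the lipids in ancient faeces could put a dog's dinner on a human menu. Specimens from settlements with dogs can have a human sterol profile yet contain abundant dog DNA, possibly because dogs shared people's food or ate their waste. Host DNA exposes the conflict.

Colour can mislead a botanist in a similar way. Pink root nodules normally house symbiotic bacteria, but hormone-treated chickpeas can make uninfected imitations, coloured by an unknown pigment. Infection has to be scored from the cells in stained sections.

In each case, a signature is trusted beyond the circumstances that justified it, and only independent evidence reveals what else has entered the count.

**Exercise**

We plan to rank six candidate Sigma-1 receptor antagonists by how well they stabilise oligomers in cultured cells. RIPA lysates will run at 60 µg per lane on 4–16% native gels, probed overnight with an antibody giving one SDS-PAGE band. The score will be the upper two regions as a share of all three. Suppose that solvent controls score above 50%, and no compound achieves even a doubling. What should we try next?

**Solution**

The score assumes that everything bearing the signature is receptor, although this was checked only after denaturation. Any bystander included in a count raises its baseline and dilutes relative changes. Antibody binding stands in for the lipids or the pinkness, and the top region for the doubtful specimens. The resemblance is one of logic, since this band's source is unknown. Background equal to the specific signal makes a true 10% read as 55%, from which doubling is impossible. Good antagonists could be discarded as feeble.

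At this load, the top band is probably non-specific, as it can persist in cells lacking the receptor. Before raising doses, run knockout and wild-type lysates side by side, and retain only regions lost in the knockout. Compare 25 with 60 µg, keeping the heavier load only if the regions remain distinct. Include cells given the known antagonist BD-1047 at 2 µM for three hours, which should shift signal from the lower protomers (P) to the middle oligomers (O). Then rank the candidates again by O/(O+P), leaving the top out of both numerator and denominator.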